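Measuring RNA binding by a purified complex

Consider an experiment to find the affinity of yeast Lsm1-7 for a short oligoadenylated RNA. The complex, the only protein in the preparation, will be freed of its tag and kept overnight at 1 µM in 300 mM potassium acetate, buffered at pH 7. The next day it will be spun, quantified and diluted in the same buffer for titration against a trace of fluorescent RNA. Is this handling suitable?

The customary approach is to rely on salt to keep a cleaved protein soluble overnight, and its weakness is that some proteins condense regardless. Purified yeast Edc3 and Pat1 do so below 1 µM in this very buffer. Their condensates resist NaCl and glycerol, if perhaps not at every concentration, and call for an arginine titration, preferably while fresh because day-old material takes more.

Here, however, the protein is Lsm1-7 without either partner, and 300 mM potassium acetate at pH 7 prevents it from condensing. There is consequently nothing to dissolve and no reason to hurry. The pH is part of that condition, since acidity promotes condensation, so the buffer should be made up accurately.

Cleave the tag, hold the complex cold overnight, spin it and measure the concentration of the supernatant. Prepare the dilution series in the same buffer, add the RNA, allow binding to equilibrate, and fit the signal against protein concentration. The proposed handling is suitable and should go ahead without arginine.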